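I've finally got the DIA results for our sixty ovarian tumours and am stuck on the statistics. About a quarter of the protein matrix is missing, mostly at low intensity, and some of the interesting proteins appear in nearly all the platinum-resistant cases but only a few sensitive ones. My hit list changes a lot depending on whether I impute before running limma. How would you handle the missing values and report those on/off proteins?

I would run limma without imputation as the primary analysis and test detection separately. Filling gaps with low values distorts fold changes and variances, which is why your list moves.

Use normalised log2 intensities and keep proteins measured in at least half of each group. Include batch in the design and set trend=TRUE and robust=TRUE in eBayes. Fold changes near the detection limit will tend to be underestimated.

For the on/off proteins, return to the unfiltered matrix and run Fisher's exact test on detected versus undetected for everything seen in roughly 6 to 54 tumours, with Benjamini-Hochberg correction. Report these as differentially detected, giving counts per group and adjusted p-values but no fold change, since undetected does not mean absent. Plot the observed intensities with undetected cases marked underneath.

Check first that the sensitive tumours don't simply have fewer identifications overall. If depth, batch or tumour content differs, adjust for it using Firth logistic regression. Inspect the chromatograms of your best candidates too, looking for at least two convincing peptides.

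If you prefer one ranked list, limpa or proDA models intensity-dependent missingness directly. Either also makes a good sensitivity analysis, and I would take the hits that survive both approaches forward to PRM or immunohistochemistry.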